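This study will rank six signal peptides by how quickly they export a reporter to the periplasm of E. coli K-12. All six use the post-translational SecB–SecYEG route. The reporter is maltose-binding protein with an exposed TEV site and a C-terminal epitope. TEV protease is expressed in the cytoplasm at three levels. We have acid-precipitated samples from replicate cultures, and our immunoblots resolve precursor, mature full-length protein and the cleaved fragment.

We will rank the signal peptides directly from the immunoblots, using the share of reporter that escapes cleavage. This readout requires that exported protein be safe from the protease. It can fail for peroxisomes, which import folded proteins with their binding partners, so that protease probably enters on its substrate and continues cutting. That situation calls for imaging the location of a released fluorophore and weighting its brightness by compartment volume. SecYEG, however, passes an unfolded chain through a narrow channel, and a folded protease cannot travel with it. No imaging is needed here.

1. We will confirm by immunoblot that protease abundance is matched across strains at each expression level.

2. We will check that each reporter is almost entirely mature and full-length without protease. A large precursor pool would indicate incomplete or saturated export, in which case we will lower reporter expression.

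3. We will confirm that a reporter without a signal peptide is cut essentially to completion, showing that the protease is active and the site is accessible.

4. We will keep samples denatured throughout handling so that no cutting occurs after lysis, and use a dilution series to keep band signals within the linear range.

5. After subtracting background, we will calculate the exported fraction as M/(M + C), where M is the mature full-length signal and C is the cleaved fragment signal. Precursor will be reported separately because its fate is still undecided.

6. We will select one protease level at which both bands are measurable for all six peptides, and make every comparison at that level.

7. We will report the mean and spread across independent cultures, ranking higher fractions as faster export. Peptides that cannot be distinguished within that spread will be reported as unresolved, and the other protease levels will serve as a check on the order.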